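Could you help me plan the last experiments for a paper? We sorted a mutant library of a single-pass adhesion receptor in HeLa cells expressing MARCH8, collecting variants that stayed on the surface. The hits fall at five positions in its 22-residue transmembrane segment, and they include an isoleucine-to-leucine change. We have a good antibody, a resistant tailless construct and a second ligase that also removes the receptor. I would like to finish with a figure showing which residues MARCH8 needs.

First find out whether MARCH8 needs the native helix at all. Each substitution removes one side chain and introduces another, and the newcomer can interfere even where the original contributed nothing. That includes isoleucine to leucine, so your figure depends mostly on the first three steps.

1. Build a receptor with 22 valines as its hydrophobic segment. Preserve the boundary anchors, juxtamembrane regions and cytoplasmic lysines. Check that its surface level is comparable to wild type, because a construct that cannot assemble or reach the surface tells you nothing.

2. Stain it alongside the wild-type and tailless receptors. Calculate susceptibility as 1 − (log P − log B)/(log M − log B), using geometric means for cells with ligase (P), without ligase (M) and without receptor (B).

3. If it responds like wild type, the replaced side chains are dispensable and your hits probably interfere. If it resists, you have support for a sequence requirement, particularly if your second ligase still removes it. Any native valines remain untested, so check those with polyleucine.

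4. In either case, mutate several residues on each side of the membrane, since a determinant may lie just outside it.

5. Reexamine your library using nonpolar and weakly polar substitutions. At a recognition site, nearly all should impair removal, with further effects three, four and seven residues away. Scattered hits that depend on the incoming residue point toward interference.

6. If the valine construct resists, restore candidate residues to it. A single residue may recover only a small part of the response.

For now, label the figure as substitutions incompatible with downregulation. Nobody can give you reliable odds of interference, because the evidence for it is narrow. Even the finished experiments will not demonstrate direct contact or distinguish failed binding from a failure to meet the ligase.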